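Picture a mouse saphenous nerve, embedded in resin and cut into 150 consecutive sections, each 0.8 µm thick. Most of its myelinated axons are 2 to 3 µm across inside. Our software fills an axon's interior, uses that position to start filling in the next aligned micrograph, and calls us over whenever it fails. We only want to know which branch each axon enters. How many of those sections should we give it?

Give it all 150. Such a small interior spans few pixels, so a little wandering or misalignment can leave the starting point outside it. When you skip sections, failures per step climb faster than the number of steps falls. Expect roughly a third more corrections overall with alternate sections, and nearly half again as many with every third. A tilt calculation won't warn you, because it assumes straight tubes. Those amounts rest on limited evidence, so before skipping, trace one short stretch at each spacing and compare total stops for the same axons.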